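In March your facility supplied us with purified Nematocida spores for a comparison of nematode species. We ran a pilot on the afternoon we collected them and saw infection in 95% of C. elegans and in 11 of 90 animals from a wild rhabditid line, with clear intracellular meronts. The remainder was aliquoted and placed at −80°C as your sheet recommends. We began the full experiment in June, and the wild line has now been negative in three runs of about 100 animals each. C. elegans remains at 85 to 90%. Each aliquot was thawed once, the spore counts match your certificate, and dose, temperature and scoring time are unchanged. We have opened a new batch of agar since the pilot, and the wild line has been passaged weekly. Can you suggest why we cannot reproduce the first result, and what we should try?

The likeliest explanation is that the spores lost some infectivity during freezing or storage. Counts include dead spores, and C. elegans can remain near its maximum despite a substantial loss, while a barely susceptible host drops to zero. Your pilot sounds real, and three negative runs of that size are not chance. Our sheet's advice suits routine infections of permissive hosts, but no safe storage period is established for marginal ones.

We suggest one experiment with these comparisons:

- Test never-frozen spores, on the day of purification, alongside your aliquots on both hosts. Infection of the wild line with fresh spores alone would implicate storage.
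- Give the wild line 1, 3 and 10 times your usual dose, and C. elegans a series down to 1:1,000. This will reveal differences in potency and show whether a higher dose compensates.
- Include an early frozen stock of the wild line, if you have one. Three months of passage could have changed its genetics or associated bacteria, which is our second suspect. Bleach both cultures if they tolerate it, and match the pilot's larval stage.

The agar is least likely, so compare batches only if fresh spores also fail on the early stock.

Even if higher doses restore infection, run the species comparison with fresh spores, which you can obtain from us or by propagating an aliquot in C. elegans. Have larvae ready on purification day, and include the wild line as a sensitivity control if fresh spores infect it. Your positives from frozen spores stand, but any species that scored negative needs retesting. For now, please avoid recording the wild line as resistant, and freeze some of it.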